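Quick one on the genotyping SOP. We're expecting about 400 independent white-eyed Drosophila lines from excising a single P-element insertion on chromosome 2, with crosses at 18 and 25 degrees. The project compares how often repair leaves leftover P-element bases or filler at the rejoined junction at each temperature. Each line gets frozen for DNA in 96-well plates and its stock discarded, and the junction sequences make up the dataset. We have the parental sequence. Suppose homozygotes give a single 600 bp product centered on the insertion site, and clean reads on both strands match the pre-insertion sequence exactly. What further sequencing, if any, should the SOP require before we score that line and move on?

Start by comparing the size of what you want to detect with the size of what you have read. Leftover P-element ends and filler usually amount to a few bases or a few tens of bases, and they sit at the break. Your product extends about 300 bases to either side, placing the junction in the reliable part of both reads. Even one extra base would show, as would a retained second copy of the eight-base target duplication.

Next, ask whether PCR could hide something. A remnant several kilobases long can lose out to a short product, and a deletion can remove a primer site. Both matter in a heterozygote, where the other chromosome supplies a normal read. Your homozygotes carry two copies of the same repaired chromosome, so those events would give an altered or missing band instead of the result you describe.

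A perfect match does not reveal how repair happened, since copying from the homologous chromosome can restore the original sequence too. However, you are counting junctions with extra bases, and this junction has none by either route. Likewise, a P fragment elsewhere or a distant mutation could matter if you were studying the fly's phenotype, but neither changes this score. The reads are equally informative for lines made at 18 and 25 degrees.

Finally, discarding a stock sounds irreversible, but the frozen material preserves the DNA, and nothing in this comparison needs living flies. Extending the sequencing across as many as 400 lines would add hundreds of reactions without improving your view of the junction.

Require no further sequencing. Score the line as a precise restoration with no leftover P-element bases or filler, and move on. You can be very confident in that call.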